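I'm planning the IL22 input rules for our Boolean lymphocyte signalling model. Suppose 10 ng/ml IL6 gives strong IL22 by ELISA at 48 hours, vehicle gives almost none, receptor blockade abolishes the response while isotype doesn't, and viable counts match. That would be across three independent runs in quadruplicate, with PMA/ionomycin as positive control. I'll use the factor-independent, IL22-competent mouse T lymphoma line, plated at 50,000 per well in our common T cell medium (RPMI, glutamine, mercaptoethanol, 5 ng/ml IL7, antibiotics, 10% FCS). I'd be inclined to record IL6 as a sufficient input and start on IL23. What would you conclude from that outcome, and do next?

Loss of the response with receptor blockade, but not with isotype, would tie the IL22 to IL6 signalling and argue against both a contaminant in the cytokine and a nonspecific antibody effect. Matched viable counts exclude IL6 simply producing more cells, and PMA/ionomycin stays in its own wells. I would believe that IL6 induces IL22 in this medium. A Boolean rule calling it sufficient says more, though, namely that it works with the other inputs off, so I need to consider what else is in every well.

Glutamine and mercaptoethanol support metabolism and redox balance, and I can reasonably treat them and the antibiotics as background. Serum and RPMI can supply growth factors and aryl hydrocarbon receptor ligands, which makes any rule specific to ordinary culture conditions. IL7 is harder to set aside. It is in the shared recipe to keep T cells alive, but at 5 ng/ml it is also an active cytokine input, driving JAK1, JAK3 and STAT5, and often PI3K. Those are pathways a lymphocyte signalling model is likely to contain, and they could cooperate with the STAT3 activated by IL6.

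The vehicle wells show only that IL7 alone is not enough. Blockade removes the IL6 signal while leaving IL7 in place. Every proposed result therefore fits both IL6 alone and IL6 AND IL7, and replication cannot separate them. Nor does factor independence settle it, because a line that grows without IL7 may still respond to it. It does mean that leaving IL7 out should be easy, whereas moving straight to IL23 would carry the same ambiguity into a second rule.

Before recording sufficiency, I would wash the cells, passage them without IL7 so its signalling subsides, and repeat the 48-hour assay with vehicle, IL6, IL7 and both. If IL6 alone still gives strong IL22 at comparable viable counts, I would enter it as sufficient and test IL23 in IL7-free medium. If the strong response needs IL7 added back, I would enter IL6 AND IL7, then test IL23 with and without IL7.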